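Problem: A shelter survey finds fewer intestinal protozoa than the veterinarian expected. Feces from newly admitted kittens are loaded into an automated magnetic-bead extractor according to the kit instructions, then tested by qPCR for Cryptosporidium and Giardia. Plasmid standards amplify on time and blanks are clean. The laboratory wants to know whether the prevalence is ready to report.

Likely cause: Almost all direct extracts may be inhibited, which clean standards cannot reveal.

Remedy: Before lysis, mix 100 mg of feces vigorously with 1 mL of chloroform:methanol (2:1), using a hood and chloroform-resistant tubes. Spin for 5 minutes at 2,000 rpm and remove both liquid phases. Dry the solids, including interface material, at 40°C until solvent-free, then extract normally. Lipids dissolve while DNA mostly stays behind, typically removing three to four cycles of delay.

Check: Support comes from one platform, so compare known positives with and without washing. Test washed negatives for remaining inhibition with spiked DNA.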